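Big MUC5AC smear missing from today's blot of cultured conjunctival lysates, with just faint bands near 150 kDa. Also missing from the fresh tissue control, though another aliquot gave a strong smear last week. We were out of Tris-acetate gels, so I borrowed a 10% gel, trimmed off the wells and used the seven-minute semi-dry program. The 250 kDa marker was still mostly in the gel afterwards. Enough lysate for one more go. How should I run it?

The gel and transfer almost certainly lost it. MUC5AC barely enters a 10% gel, so it probably went out with the wells, and that transfer couldn't even move the 250 kDa marker.

- Wait for 3 to 8% Tris-acetate gels, or cast 1% agarose in TAE with 0.1% SDS.
- Reduce with 50 mM DTT at 70°C for ten minutes, and keep the wells attached.
- Wet transfer Tris-acetate gels overnight at 30 V and 4°C to 0.45 µm PVDF, with 5 to 10% methanol and 0.05% SDS. For agarose, vacuum or capillary blot onto nitrocellulose.

Run the tissue control alone first, and thaw your last lysate only once the smear returns. Don't interpret the 150 kDa bands, which could be fragments or nonspecific binding.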